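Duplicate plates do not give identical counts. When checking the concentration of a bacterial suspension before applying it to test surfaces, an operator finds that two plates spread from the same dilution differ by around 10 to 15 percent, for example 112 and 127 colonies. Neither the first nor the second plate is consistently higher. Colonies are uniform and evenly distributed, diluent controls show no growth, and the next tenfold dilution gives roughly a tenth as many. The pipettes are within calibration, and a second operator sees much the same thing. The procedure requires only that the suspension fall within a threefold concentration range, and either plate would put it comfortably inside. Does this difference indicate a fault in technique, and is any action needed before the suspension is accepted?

No, this is normal counting variation, and the suspension can be accepted without further action.

Even with perfect technique, the number of cells landing in each aliquot varies by chance. Colony counts approximately follow a Poisson distribution, in which the standard deviation is the square root of the mean. At about 120 colonies, that is 11 colonies per plate, or 9 percent, and the difference between two plates has a standard deviation of about 15. Counts of 112 and 127 are therefore just what would be expected. The clean controls, proportional dilutions and agreement between operators all support a sound method.

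The operator should record both counts and calculate the concentration from their mean, 119.5, using the dilution and volume plated. Since either plate alone falls comfortably within the threefold range, repeating the count would not change the decision.

For future runs, a useful check is to compare the difference between duplicates with twice the square root of their sum, which is about 31 colonies here. Roughly one pair in twenty will exceed that by chance, so mixing, clumping and pipetting need investigating only if it happens regularly or by a wide margin. Percentage differences will naturally be larger on plates with fewer colonies.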